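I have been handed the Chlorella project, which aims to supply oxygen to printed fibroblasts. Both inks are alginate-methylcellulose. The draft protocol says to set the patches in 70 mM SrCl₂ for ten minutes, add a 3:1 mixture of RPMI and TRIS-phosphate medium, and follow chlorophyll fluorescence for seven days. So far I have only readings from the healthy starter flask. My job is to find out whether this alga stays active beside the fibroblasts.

Before I judge the species, I need to think about which liquid it meets first after crosslinking. Printed Scenedesmus can die slowly when it passes straight from strontium into an RPMI blend, yet survives if it spends five minutes in TRIS-phosphate (TP) in between. If Chlorella behaves similarly, the draft could make me reject a usable alga, and nothing would look wrong on printing day.

I will therefore drain the bath, immediately cover the patches completely with TP, wait five minutes and then switch to the mixture. My TP will contain 0.75 g/L sodium nitrate instead of ammonium chloride to spare the fibroblasts. I won't settle for a dip, which gives little protection, or assume that plain buffer works.

The mechanism is unknown and the benefit is established for just one Scenedesmus strain, so I need soaked patches, directly transferred patches and algal patches maintained in TP. On days one, four and seven I will calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light (F) and the saturating-pulse maximum (Fm′). I will also stain the fibroblasts for viability with and without soaking.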